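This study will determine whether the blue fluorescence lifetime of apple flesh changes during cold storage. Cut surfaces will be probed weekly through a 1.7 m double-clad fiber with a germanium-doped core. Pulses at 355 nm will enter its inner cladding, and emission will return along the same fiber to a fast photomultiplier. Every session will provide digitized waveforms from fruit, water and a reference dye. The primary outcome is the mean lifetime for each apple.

Lifetimes will be calculated from the delayed pulse only. Fiber fluorescence overlaps the fruit's spectrum and would shorten whole-record estimates, but it arises predominantly at the launch end, preceding fruit emission by one round trip, about 17 ns. We will gate from the minimum between the pulses through five to seven lifetimes, remove the baseline, and subtract the dye-calibrated instrument delay from the gated centroid. Because the separation is not widely validated, each session's water trace must be flat within the gate. Otherwise, that trace will be subtracted first.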